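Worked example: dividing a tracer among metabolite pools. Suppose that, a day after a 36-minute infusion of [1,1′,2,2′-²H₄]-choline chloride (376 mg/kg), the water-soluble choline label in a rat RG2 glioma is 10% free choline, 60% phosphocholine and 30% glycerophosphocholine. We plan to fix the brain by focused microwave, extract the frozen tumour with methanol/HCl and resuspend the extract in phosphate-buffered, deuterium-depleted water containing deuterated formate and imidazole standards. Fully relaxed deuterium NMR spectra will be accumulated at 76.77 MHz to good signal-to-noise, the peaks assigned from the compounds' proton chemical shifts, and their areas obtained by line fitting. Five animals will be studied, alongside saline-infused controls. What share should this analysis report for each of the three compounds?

I start with the label itself. All four deuterons are bound to carbon and survive phosphorylation and passage through phosphatidylcholine to glycerophosphocholine. Each compound therefore gives the same signal per labelled molecule. Oxidation to betaine would remove some deuterium, and much label may reside in lipid after a day, but both lie outside the three pools being divided.

Next I ask whether preparation could move label between those pools. Microwave fixation stops the enzymes that would release choline after death. Acid can hydrolyse glycerophosphocholine or extracted lipid to free choline, and converting a tenth of the glycerophosphocholine would change the shares to 13:60:27. That calls for considerably harsher treatment than a brief, cold extraction in dilute methanolic HCl, so I expect little conversion under the usual conditions. All three compounds are very polar and should be recovered similarly, while intact lipid would be left behind or give broad signals.

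Could proton shifts misidentify the deuterium peaks? Both nuclei experience essentially the same electronic shielding, so their shifts agree in ppm, apart from isotope effects of roughly a few hundredths of a ppm that act similarly on all three compounds. The oxygen-bearing methylenes lie near 4.05 ppm for choline, 4.2 for phosphocholine and 4.3 for glycerophosphocholine, so their order will hold. Those gaps amount to roughly 8 to 12 Hz at 76.77 MHz, against likely linewidths of a few hertz for small molecules in solution. The nitrogen-bearing methylenes are more crowded, but line fitting can rely on the better separated set. Buffering steadies the phosphocholine shift, residual deuterated water lies apart near 4.8 ppm, and full relaxation makes the areas proportional to amount.

I expect the analysis to report about 10% free choline, 60% phosphocholine and 30% glycerophosphocholine, within a few percentage points of fitting error, as shares of the water-soluble choline label.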